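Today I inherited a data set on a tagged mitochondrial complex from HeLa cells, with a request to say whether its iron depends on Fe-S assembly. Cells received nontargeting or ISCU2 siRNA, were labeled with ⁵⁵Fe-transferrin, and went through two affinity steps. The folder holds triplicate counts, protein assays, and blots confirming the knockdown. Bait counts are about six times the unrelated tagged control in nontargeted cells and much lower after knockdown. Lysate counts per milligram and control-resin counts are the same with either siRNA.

My first question is whether the knockdown changed the background. Losing a core assembly factor can make cells import iron and pile it up in mitochondria, where it probably forms aggregates that follow large complexes onto resin. When that happens, counts can stay level or rise despite cluster loss, and I would have to deplete the ligating subunits instead. Reports differ between labs, so each preparation needs its own check.

Here that check is already in the folder. Neither lysate iron nor control-resin counts moved, although ISCU2 was depleted. There is no extra iron contaminating this purification, and I can read the knockdown in the ordinary way.

1. I will subtract the scintillation blank from each reading and divide resin counts by the milligrams of input protein.
2. For each replicate and siRNA, I will subtract the normalized control-resin value from the normalized bait value to get specific binding. This is reasonable because the background is steady.
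3. I will divide specific binding after knockdown by specific binding with nontargeting siRNA. That gives the fraction remaining, which I will report for all three replicates with its spread.
4. I will inspect the eluate blots for bait and partners. If recovery is comparable, the drop means less iron per complex. If the complex has fallen apart, I will say that lost assembly could contribute.
5. I will plot the lysate and control-resin values beside the bait values so that readers can see why the comparison is fair.

Provided the replicates agree and recovery holds up, my conclusion will be that the complex binds iron in an ISCU2-dependent way, as expected of an Fe-S cluster. I will leave the cluster type open, since that requires structural or spectroscopic work. Answering this request does not call for another round of knockdowns.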